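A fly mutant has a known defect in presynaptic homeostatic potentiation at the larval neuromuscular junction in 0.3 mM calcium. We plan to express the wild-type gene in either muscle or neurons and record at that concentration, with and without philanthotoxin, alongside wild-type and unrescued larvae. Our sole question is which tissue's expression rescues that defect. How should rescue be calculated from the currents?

Assume that evoked quanta match spontaneous miniatures in size and add linearly under voltage clamp. The mean evoked current E is then the quantal content m multiplied by the mean miniature current q, so m = E/q.

Philanthotoxin reduces q to a fraction f of its untreated value. Restoring E therefore requires m to rise by a factor of 1/f. For each genotype, define R as treated m divided by untreated m. No compensation gives R = 1, and full compensation gives R = 1/f, which is 2 when miniatures halve.

Finding R = 1 in low calcium can mislead when it is used to declare a gene required, since some mutants compensate fully at 1.5 mM. Here, however, the question concerns only rescue of the defect at 0.3 mM, and recovery in higher calcium could not change that answer.

Record all groups at 0.3 mM as planned, with identical magnesium and technique, using 15 μM philanthotoxin for 10 minutes. Assign rescue to any tissue where expression raises R above the unrescued value toward that of wild type.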